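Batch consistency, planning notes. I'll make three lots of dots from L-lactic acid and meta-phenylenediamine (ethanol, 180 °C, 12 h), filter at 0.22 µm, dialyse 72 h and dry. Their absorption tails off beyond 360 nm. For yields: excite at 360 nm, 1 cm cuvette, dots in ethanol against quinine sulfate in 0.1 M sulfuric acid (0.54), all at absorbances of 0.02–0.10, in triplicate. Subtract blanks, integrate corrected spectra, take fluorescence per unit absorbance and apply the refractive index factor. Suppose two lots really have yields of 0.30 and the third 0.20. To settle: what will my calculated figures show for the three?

In a dilute solution, integrated fluorescence is nearly proportional to absorbance multiplied by quantum yield. Dividing the dots' fluorescence per unit absorbance by that of quinine sulfate, under identical settings, cancels the lamp intensity and collection efficiency. The yield is then 0.54 times that ratio times the squared refractive index ratio, which is (1.36/1.33)², or about 1.05. Normalising to absorbance also removes differences in how much of each lot I dissolve.

Could the solutions absorb enough light to dim their own fluorescence? At the cuvette centre, the excitation loss is roughly 2% at an absorbance of 0.02 and 11% at 0.10. The standard covers the same range and suffers the same loss, so most of this cancels. Even comparing opposite ends of the range would shift a yield by only about 9% of its value, whereas the third lot is a third lower. Reabsorption of emitted light will be smaller still, because the emission lies at longer wavelengths, where the dots absorb only weakly. Neither effect could hide or create this gap.

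Each yield ratio should therefore track the true value. The two good lots will give about 0.56 times the standard's yield, and the third about 0.37 times.

My calculated figures will be close to 0.30, 0.30 and 0.20, each within roughly 0.01–0.03. The triplicates should clearly show two matching lots and a third that emits about two-thirds as efficiently.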